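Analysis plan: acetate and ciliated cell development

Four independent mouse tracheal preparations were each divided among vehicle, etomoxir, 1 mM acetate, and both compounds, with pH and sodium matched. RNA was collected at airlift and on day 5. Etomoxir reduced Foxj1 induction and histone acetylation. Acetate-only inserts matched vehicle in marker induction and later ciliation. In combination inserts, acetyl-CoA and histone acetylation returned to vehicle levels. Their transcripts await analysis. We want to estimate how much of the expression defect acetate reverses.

The acetate-only inserts differentiated normally at the dose used for rescue. A rescue becomes misleading when the supplement suppresses differentiation itself, as 5 mM acetate or citrate can in airway cultures, possibly through feedback on fatty acid oxidation. That suppression is absent here, and restored histone acetylation indicates that acetate reached the nuclear and cytosolic pool. We will therefore analyze this as an ordinary rescue.

1. We will normalize Foxj1, our primary outcome, to stable reference genes and work on the log scale. Airlift samples will provide the baseline for induction. Other differentiation markers will be secondary outcomes.

2. We will average technical replicates within each preparation and treat the four preparations as the independent units.

3. We will calculate mean log expression for vehicle (V), etomoxir (I), acetate (S) and both compounds (B). The fraction rescued will be (B − I)/(V − I). Because S matches V, the expected ceiling, (S − I)/(V − I), is about one. Full recovery is detectable, and no dose reduction is needed.

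4. We will estimate B − I with a 95% confidence interval, pairing by preparation, and plot every preparation across all four conditions.

5. We will read substantial recovery as support for a contribution from acetyl-CoA shortage. A precise estimate near zero will count against cytosolic shortage as a sufficient explanation, whereas a wide interval will be reported as inconclusive. We will make no claim about the mitochondrial pool, which was not measured separately.

Findings on acetyl-CoA and airway differentiation differ among laboratories, so our conclusion will apply to this dose and culture system. The report will display the acetate-only values, and anyone adopting the protocol should check that same condition in their own cells. The present analysis can proceed with the samples already collected.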